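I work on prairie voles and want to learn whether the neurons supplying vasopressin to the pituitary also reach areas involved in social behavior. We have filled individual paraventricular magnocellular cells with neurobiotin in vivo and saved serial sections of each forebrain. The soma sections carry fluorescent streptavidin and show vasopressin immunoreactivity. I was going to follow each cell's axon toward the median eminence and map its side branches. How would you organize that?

Start from the soma, because a central projection may never join the fiber you planned to follow. In rats, these neurons can produce several independent axon-like processes. That rests on few cells without verified initial segments, so test it in each vole cell.

1. Stain candidate axons for vesicular glutamate transporter 2 (vGluT2) and capture all fluorescent images before making permanent preparations.

2. Because streptavidin already covers the tracer, soak the treated sections overnight in 1:100 biotinylated peroxidase by itself. Follow with one hour in full avidin-biotin complex and develop with diaminobenzidine. Match processing across sections where possible to ease alignment.

3. Catalog every outgrowth of the cell body and proximal dendrites at 100×, including those in neighboring sections. Follow all of them completely before deciding what they are. This step matters most.

4. Keep four non-dendritic categories. Main axons, of which there may be two, swing laterally past the fornix and toward the median eminence. Collaterals fork from those. Independent axon-like processes show vGluT2, a long course of steady width, or a rich arbor of thin beaded strands. Short beaded offshoots of dendrites remain ambiguous and get a distinct color, since beading is not diagnostic.

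5. Work outward through every second section until staining runs out, then develop the skipped ones. Use the rat destinations as leads: the amygdala, preoptic area, lateral habenula and the ventricular border toward the suprachiasmatic nucleus.

6. Treat endings at the internal capsule, fornix or stria medullaris as provisional. Label may resurface farther along or in a target. Leave the break visible and describe the link as inferred.

7. Establish ownership with through-focus photographs of each root. A contacting cell's fiber can take up tracer while its soma stays blank, and isolated dots may be endogenous biotin.

8. Tabulate origins and branch points per category, with and without ambiguous fibers. These are minimum counts, so an unlabeled target does not rule out a projection.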